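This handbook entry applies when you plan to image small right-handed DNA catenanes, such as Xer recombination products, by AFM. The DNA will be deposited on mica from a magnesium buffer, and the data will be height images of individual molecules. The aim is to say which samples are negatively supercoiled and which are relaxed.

Openness alone can give the wrong assignment. Four-node Xer catenanes from p4CAT can look more open when supercoiled and more clustered when nicked. Treat this as a risk with any similar construct.

1. Divide one supercoiled preparation, nicking half and mock-treating half, so that both references share a history.
2. Clean them identically, since purification might affect shape. Confirm their states on a gel, which involves no adsorption.
3. Deposit both alike, because deposition affects writhe. Use about 5 ng DNA in about 20 µl of 10 mM Tris, 25 mM MgCl₂ for 5 minutes.
4. Wash and image in 20 mM HEPES pH 7.4, 3 mM NiCl₂, at 0.5–1 nm per pixel to resolve crossings.
5. Score about 100 molecules per reference, blind, over three depositions. Include untraceable molecules, since dropping them favours open shapes.
6. Read compactness as supercoiling only if the supercoiled reference is clearly more compact. If it is equally open or more so, assign your samples by gel.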